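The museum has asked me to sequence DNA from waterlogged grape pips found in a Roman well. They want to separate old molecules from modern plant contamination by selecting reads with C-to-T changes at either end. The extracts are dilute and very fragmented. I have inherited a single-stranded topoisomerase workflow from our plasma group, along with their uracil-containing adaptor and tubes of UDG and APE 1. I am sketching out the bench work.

The museum's filter depends on uracils in the pip DNA, and UDG cannot tell those from the uracil in an adaptor dimer. It is tempting to think the copy is safe, but topoisomerase joins the second adaptor to the original strand, and the copy is finished only after digestion. I could lose nearly all the 3′ signal while 5′ damage, yield and mapping rate reassure me.

So I need a different first adaptor: short, 5′-phosphorylated and HPLC-purified, with a stable abasic dSpacer where the uracil sat near the 5′ end. I'll ligate it, copy with Taq, attach the second adaptor and purify. UDG and APE 1 stay in the freezer. I'll fill the nick in the PCR mix at 72°C for five minutes before denaturing, then amplify with a uracil-tolerant polymerase.

The price is weaker dimer suppression at very low input, so a blank and a dilution series come first. This approach has had little validation, and I'll want shallow reads showing C-to-T climbing at each end before committing the remaining extract.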